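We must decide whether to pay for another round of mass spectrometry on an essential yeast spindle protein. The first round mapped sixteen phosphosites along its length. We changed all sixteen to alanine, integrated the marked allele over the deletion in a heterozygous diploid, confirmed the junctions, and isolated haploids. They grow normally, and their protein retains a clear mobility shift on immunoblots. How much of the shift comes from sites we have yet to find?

The usual calculation assigns all the remaining shift to unmapped sites, but it assumes that the haploids carry sixteen alanines, which nothing has shown.

Consider how they arose. The fragment entered a nucleus containing a wild-type homolog. Recombination or repair could restore some codons while leaving the marker and junctions correct. Sporulation then yielded only alleles compatible with life, unless something else rescued them. The remaining shift can therefore come from unmapped sites, restored mapped sites, an extra wild-type copy, or something other than phosphorylation. There is no established loss rate with which to correct it, so the genotype must be read directly.

First, amplify and sequence the whole gene from haploids of several independent transformants. Inspect every substitution, particularly near fragment ends and far from the marker. Mixed peaks point to an extra copy.

Second, because lethality hides complete alleles, check for four viable spores and 2:2 marker segregation. If marked spores die, sequence the parent's integrated allele.

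Third, name strains by their confirmed changes. Restored sites are untested and could themselves explain the shift.

Fourth, if losses recur, remove the need for integration. Introduce the complete allele with its native promoter on a centromeric plasmid, sporulate, and recover haploids with both deletion and plasmid. Resequence them, and control for variable copy number with wild type on the same vector.

Fifth, measure the verified strain in at least three independent samples, with wild type on the same gel:

Residual shift = (mutant shifted signal / mutant total signal) / (wild-type shifted signal / wild-type total signal).

This is only a proxy for phosphorylation. A residual that survives genotype verification and collapses with phosphatase supports further mapping.

Finally, test pathway kinetics, localization, and backgrounds lacking parallel pathways. Normal growth clears only the confirmed sites under the tested conditions, and the answer may change which experiment deserves the money.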